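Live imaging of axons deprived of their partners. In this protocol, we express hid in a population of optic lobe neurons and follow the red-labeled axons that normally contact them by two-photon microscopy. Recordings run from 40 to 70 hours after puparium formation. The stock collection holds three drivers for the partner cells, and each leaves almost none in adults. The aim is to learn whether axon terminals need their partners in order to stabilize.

A neuron's membrane can remain long after hid switches on, because the protein must accumulate, the cell must die and its remnants must be cleared. An axon in your recording may therefore be touching a partner that is missing from the adult.

1. Allow days for removal. About half the membrane signal may persist two days after driver onset, even when adult loss is nearly complete. This guide rests on a few brains and one cell type, so measure your own.

2. Compare drivers with different onsets. Include one active by about 4 hours after puparium formation, which gives it a day and a half before recording. If you spare single partners by heat-shock recombination of the killing cassette, do so after they emerge and before the driver activates. Early drivers may yield fewer survivors.

3. Coexpress membrane GFP with hid. Dissect, counterstain and image ablated and control brains at 40, 55 and 70 hours and in adults, since drivers that match in adults can differ greatly in pupae.

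4. For each brain, calculate R = mean GFP / mean neuropil counterstain in the same region and at the same depth. Then calculate loss = 1 − mean R(ablated) / mean R(control). Use controls of the same stage, because expression changes with age.

5. Choose the driver that leaves the least material between 40 and 70 hours while preserving the tissue. This choice matters most. Check neuropil layers and the targeting of input neurons, since very early killing can stop a neuropil from forming.

6. Compare terminal stability between drivers. A stronger defect with earlier removal suggests that lingering partners masked it. Normal behavior supports independence only for the hours when the partners were largely gone.

GFP includes both living cells and debris. Add soma counts or caspase staining if you need to tell slow death from slow clearance.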